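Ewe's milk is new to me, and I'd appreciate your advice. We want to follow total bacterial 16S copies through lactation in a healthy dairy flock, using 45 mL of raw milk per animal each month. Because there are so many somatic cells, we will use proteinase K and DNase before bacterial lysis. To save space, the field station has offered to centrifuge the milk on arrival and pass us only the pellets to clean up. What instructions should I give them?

Have the station add EDTA while the milk is still whole and unspun. Supply tubes preloaded with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, so that 45 mL of milk brings the concentration to 30 mM.

Staff should mix, centrifuge for 20 minutes at 13,000 × g and 4 °C, and take off the cream and all but 1 mL of supernatant. After resuspending and spinning for a minute at 16,000 × g, they can hand over each pellet in 100 µL. Ask them to flag any that look curdled.

Leaving the cleanup to you would deliver bacteria embedded in clotted casein, which probably gets in the way of your proteinase K. You cannot count on a quick dose of chelator to undo that. For bovine milk, the price is a Ct up to about two cycles higher, enough to push sparse samples toward the blanks.

This rests on little evidence, and applying it to sheep is an inference. Run replicates of one ewe's milk both ways, diluting the templates to reveal inhibition. Then fix the procedure for the season, because a midyear change could masquerade as a lactation effect.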